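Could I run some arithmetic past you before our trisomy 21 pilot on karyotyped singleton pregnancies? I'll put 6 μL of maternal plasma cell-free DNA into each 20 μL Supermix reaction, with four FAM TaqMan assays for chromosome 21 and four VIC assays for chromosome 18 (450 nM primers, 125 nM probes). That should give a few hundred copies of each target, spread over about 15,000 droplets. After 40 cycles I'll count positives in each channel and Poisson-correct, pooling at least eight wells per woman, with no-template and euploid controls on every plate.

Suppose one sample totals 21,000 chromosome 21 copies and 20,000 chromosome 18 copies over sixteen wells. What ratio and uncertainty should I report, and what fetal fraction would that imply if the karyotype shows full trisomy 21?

Let's see, both chromosomes have four assays, so the totals compare directly, and 21,000/20,000 is 1.05. Sixteen wells give about 240,000 droplets, or roughly 0.085 copies per droplet in each channel. At that occupancy, the Poisson correction adds almost nothing to ordinary counting error.

The relative standard error is then √(1/21,000 + 1/20,000), about 0.99%, or 0.0104 on the ratio. Does counting four loci per chromosome overstate the independent information? It would if they travelled together, but cell-free DNA comes in fragments of roughly 170 bases, so separate loci are sampled independently. Pipetting differences cancel because both channels share each well.

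With fetal fraction f, full trisomy gives a ratio of [2(1 − f) + 3f]/2, which is 1 + f/2. So I double both the excess over one and its uncertainty.

I'd report a ratio of 1.05 with a 95% counting interval of 1.03–1.07, implying a fetal fraction of about 10%, with an interval of roughly 6–14%.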